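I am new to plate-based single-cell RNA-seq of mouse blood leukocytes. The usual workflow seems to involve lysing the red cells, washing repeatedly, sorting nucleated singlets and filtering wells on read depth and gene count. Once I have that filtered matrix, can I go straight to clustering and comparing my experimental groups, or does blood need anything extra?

Add a haemoglobin score first. Sorting for a nucleus does not exclude a small, anucleate red cell in the same drop, and your filters will pass that well on the strength of its leukocyte. Be prepared for globin in over a third of wells, with a few dominated by it. Those reads displace others and can distort both expression and gene counts.

Transform Hba-a1, Hba-a2, Hbb-bs and Hbb-bt to log(counts per million + 1), and take their mean in each well. Plot the distribution and divide it into tiers at the low points between peaks. If it does not separate, leave the score continuous.

Then use that variable as a covariate in your group comparisons. Positive wells are likely to be too numerous to dismiss as outliers, so keep those with good leukocyte markers and sufficient non-globin reads.

Neither the typical frequency nor the payoff from adjusting is well established. See how your tiers fall across mice, plates, groups and clusters, and verify key results in the wells that lack globin.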